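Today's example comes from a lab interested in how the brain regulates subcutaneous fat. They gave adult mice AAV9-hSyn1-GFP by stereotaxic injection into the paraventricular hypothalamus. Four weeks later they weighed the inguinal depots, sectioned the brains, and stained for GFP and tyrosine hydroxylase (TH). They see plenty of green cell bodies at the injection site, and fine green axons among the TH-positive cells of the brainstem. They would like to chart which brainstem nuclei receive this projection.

When should this vector worry you? Given systemically to label nerves inside inguinal fat, it can miss both TH-positive and CGRP-positive axons, and you would choose EF1α instead. Reports on that differ between labs, so you would check by co-staining.

But look at where the needle went. These are brain neurons, transduced directly, and hSyn1 is well established for them. The fat was only weighed. Keep the vector, confirm that each injection stayed on target, align the sections to an atlas, and record the GFP-positive axons in each nucleus.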